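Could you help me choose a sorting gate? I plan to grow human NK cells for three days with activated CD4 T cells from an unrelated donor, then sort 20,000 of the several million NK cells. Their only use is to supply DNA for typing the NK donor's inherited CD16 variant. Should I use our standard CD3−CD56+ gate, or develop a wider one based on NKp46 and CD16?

You would be selecting by a surface protein after days of contact, when such proteins can change hands. That misleads if the misfiled cells are needed for a total, or differ in the property being measured. NK cells do pick up CD3 from activated CD4 T cells, so strict gating lowers counts and probably discards cells that received help.

Some of yours may well be discarded too. However, an inherited variant is the same in every NK cell from that donor, whichever neighbours it has touched. Even losing 40% would leave far more than you need, with the same genotype.

Use the standard gate. Sort 20,000 live, single CD3−CD56+ cells, check purity as you normally would, and extract the DNA.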